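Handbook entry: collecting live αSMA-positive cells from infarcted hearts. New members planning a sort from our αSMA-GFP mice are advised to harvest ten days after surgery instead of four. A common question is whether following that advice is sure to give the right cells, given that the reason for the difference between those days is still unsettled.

For this line in infarcted heart, day 10 works whichever explanation is right, giving close but not perfect agreement.

1. Skip day 4, accepting the loss of early biology. GFP-positive cells then mostly contain αSMA, but about four in five αSMA-positive cells lack GFP.
2. Digest ventricles on day 10, when reporter and protein match in both directions.
3. Add 7AAD to exclude dead cells, and run uninjured fibroblasts to define background.
4. Collect GFP-positive cells. Stain the remainder before calling it αSMA-negative, because a pure positive tube cannot establish that.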